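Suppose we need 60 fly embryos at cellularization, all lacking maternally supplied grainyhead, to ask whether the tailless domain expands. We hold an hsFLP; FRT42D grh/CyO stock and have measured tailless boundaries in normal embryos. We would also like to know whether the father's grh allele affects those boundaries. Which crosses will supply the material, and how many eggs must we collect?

An egg receives its maternal products from the germline cyst that builds it. In a heterozygous mother, eggs lacking Grh therefore require recombination to create a grh/grh germline clone.

Ordinarily, ovoD on the homolog stops other germlines from making eggs. This presupposes a living mother, but the common 2R ovoD chromosome is lethal over grh, probably because it is itself disrupted there.

The homolog must instead label the unwanted eggs. With FRT42D ubi-GFP, every cyst retaining functional grh also deposits GFP. Hence we heat-shock hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae, mate the adult virgins to males without GFP, and hand-pick dark embryos before fixation.

If a pilot gives a dark fraction d and a correctly staged recovery fraction r, then N eggs supply N × d × r usable embryos. We must screen 60/(d × r).

Finally, grh/CyO, ftz-lacZ fathers transmit the balancer half the time. If it is detected with probability p, the null fraction among unstained embryos is 1/(2 − p). Without maternal grh, p may approach zero, leaving only half truly null. Unless about half stain, we need another validated marker or must leave genotype unknown.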